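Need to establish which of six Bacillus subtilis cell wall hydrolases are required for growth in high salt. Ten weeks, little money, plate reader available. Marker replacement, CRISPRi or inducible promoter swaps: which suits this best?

I'd use marker replacement. Most B. subtilis hydrolases are individually dispensable, and deletions give the cleanest answer for the least money. The Bacillus Genetic Stock Center distributes the BKE and BKK deletion strains, marked with erythromycin and kanamycin resistance respectively, so yours probably already exist. Order them now, transform their genomic DNA into your own wild type, select on 5 µg/ml kanamycin for BKK, and verify two independent clones each by PCR. Make any missing ones by joining roughly 1 kb flanks to the cassette.

Allow three weeks for strains, and meanwhile test the wild type in LB with 0, 0.4, 0.8 and 1.2 M added NaCl. For the screen, dilute exponential cultures to an OD600 of about 0.01 in 150 µl, shake at 37 °C, and read every ten minutes for 24 hours. Run three separate days with wild type on every plate, filling the outer wells with water because evaporation concentrates the salt.

Compare each mutant's growth rate in salt with its own rate without it, and look for a larger drop than in the wild type. Confirm hits by spot dilutions and microscopy, since chaining and lysis distort optical density. That should take you to week six, leaving a month to complement hits at amyE, which also rules out effects on downstream genes.

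Redundancy is the likeliest reason to see nothing, so order both marker versions and start doubles of related enzymes early. The exception is lytE with cwlO, which is a lethal combination. That is where a promoter swap earns its place: delete one and put the other under IPTG control. CRISPRi is better if you need to knock down several genes together, but it also silences downstream genes, and partial repression makes a negative result hard to trust.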